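Proteins made in unnatural quantities often escape their usual regulation. Overexpressed TRPM6/TRPM7 ion channels reportedly resist inhibition by magnesium-ATP, whereas native channels in mouse placental stem cells are only partly protected. The reason is unresolved, but recordings planned from the overexpression result yield much less current than predicted.

The receptor P2Y1 also misleads when plentiful. Some copies are active without any stimulus, and together they recruit enough of the partner protein arrestin to obscure a drug's effect. The shared pattern is that something responsive looks indifferent.

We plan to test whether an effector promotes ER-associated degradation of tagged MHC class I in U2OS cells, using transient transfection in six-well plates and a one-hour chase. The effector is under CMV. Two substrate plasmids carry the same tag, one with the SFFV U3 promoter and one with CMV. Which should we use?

The choice sets the abundance of the protein whose response is being judged, and too many copies can conceal that response. Like the channel and the receptor, class I might look insensitive, and an active effector be written off. In HeLa cells, CMV-driven class I can persist even while bound to abundant effector, probably because the endogenous degradation machinery saturates. In U2OS this is a suspicion to test.

Start with SFFV U3, confirming that it is the weaker promoter in these cells. Titrate the substrate from 50 to 500 ng per well, holding total DNA constant, with and without effector. If the fraction remaining falls as expression drops, the higher levels were masking degradation. Choose a quantifiable level where that fraction stops changing, and adjust the effector afterwards.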